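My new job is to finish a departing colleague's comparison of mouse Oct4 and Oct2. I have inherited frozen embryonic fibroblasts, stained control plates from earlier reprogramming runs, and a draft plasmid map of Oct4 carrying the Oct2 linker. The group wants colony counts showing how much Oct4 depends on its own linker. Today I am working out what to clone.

Colony counts arise from everything a swap changes, intended or otherwise. If Oct2's neighboring basic cluster is longer, a residue-for-residue exchange could import part of it and exaggerate the linker's importance.

So I'll box each full cluster, align the boxes at both ends, and gap the shorter inside. I'll keep donor sequence only up to its box, then continue with Oct4's entire box, letting the length change.

One arginine may separate partial activity from none, though evidence covers only one pair. I'll test any borderline residue both present and absent, at equal expression.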